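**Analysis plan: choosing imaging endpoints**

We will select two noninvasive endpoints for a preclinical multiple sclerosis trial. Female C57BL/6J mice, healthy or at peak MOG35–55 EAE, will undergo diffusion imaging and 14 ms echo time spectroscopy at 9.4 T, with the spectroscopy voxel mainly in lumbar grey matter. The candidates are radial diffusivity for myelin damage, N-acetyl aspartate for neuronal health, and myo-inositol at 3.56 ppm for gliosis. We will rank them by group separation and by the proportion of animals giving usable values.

The 3.56 ppm signal arises from a glycine singlet superimposed on a myo-inositol multiplet. Glycine is plentiful in this tissue, and its fitted value is about 30% higher at peak EAE, when most myo-inositol fits fail. A glycine increase probably drives the change, though some added myo-inositol could be counted with it. A fit lacking glycine could therefore rank this candidate highly under the wrong biological label.

We will include both metabolites in the basis set and repeat each fit without glycine, comparing residuals and examining the correlation between the two estimates. As a working cutoff, we will reject estimates with a fit standard deviation above 15%, tabulating rejections by group. Missing myo-inositol values will not be read as stability.

If glycine improves the fit and is reliable and separable in both groups, the candidate will be ranked against the diffusion measure as "probably glycine". Otherwise it will be ranked as "glycine plus myo-inositol". Although gliosis does occur in EAE cord, this peak alone cannot demonstrate it, so any gliosis endpoint in the trial will be histological.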